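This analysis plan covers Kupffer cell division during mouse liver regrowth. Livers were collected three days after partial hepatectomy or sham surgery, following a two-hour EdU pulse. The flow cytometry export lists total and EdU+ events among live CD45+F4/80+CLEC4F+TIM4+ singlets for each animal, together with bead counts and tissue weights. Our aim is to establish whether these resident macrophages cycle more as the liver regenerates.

An F4/80+ gate can contain both macrophages and monocyte-derived dendritic cells, and its cycling fraction is a weighted average of whatever it contains. Where cycling dendritic cells accumulate, as transcript data suggest they do in cold-exposed brown fat, that average can rise without any change in macrophage division. Here, every counted cell also carries CLEC4F and TIM4, which together identify resident Kupffer cells. Identity is therefore settled, and we will use the export without further subdivision.

The primary outcome will be EdU+ Kupffer cells divided by all Kupffer cells in each mouse. We will compare resected and sham animals with Welch's t-test and report the difference with its 95% confidence interval, plotting every animal.

The secondary outcome will be Kupffer cell number, calculated from the beads. We will give it both per gram and per liver, because surgery changes the organ's mass.

A higher labelled fraction after resection will be reported as increased local Kupffer cell proliferation on day three.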